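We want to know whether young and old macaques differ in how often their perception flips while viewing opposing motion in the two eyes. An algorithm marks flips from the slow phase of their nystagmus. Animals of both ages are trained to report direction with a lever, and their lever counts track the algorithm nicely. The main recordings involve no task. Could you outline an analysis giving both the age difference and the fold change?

Calibrate the algorithm before comparing ages. It can track lever counts closely while giving slow animals too many flips and fast animals too few, which would shrink your age effect.

A working model is M = hT + f, with measured rate M, true rate T, detected fraction h and false flips per minute f. Misses cost more as the rate rises, while false flips add a constant. Rates below f/(1 − h) therefore read high, and those above it read low.

1. Record eye movements during lever-reported rivalry and during replay with physical reversals. Cover slow and fast animals at both ages. Count only changes between different exclusive percepts, timed midway through any mixed period.
2. Plot algorithm rate against reference rate, with the identity line. Take h from the fitted slope and f from the intercept. Lever errors can flatten the fit too, so check it against replay.
3. Pair individual events within a window about 1.5 seconds wide, centered on the usual lag. After allowing for chance pairings, see whether hits and extras agree with your fit.
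4. Check whether misses cluster among closely spaced flips before shortening any filter. Compression can occur without selective loss of brief percepts.
5. Compare h, f, blinks and tracking loss between ages. Extra false flips in the faster group could enlarge the gap. Where errors differ, apply T = (M − f)/h separately.
6. Where errors are shared, calculate the difference as (M2 − M1)/h and the fold change as (M2 − f)/(M1 − f).
7. Bootstrap animals through calibration and comparison together, confirm that corrected held-out rates follow the identity line, and report raw values alongside corrected ones.

The evidence for compression is narrow and may not carry over to your monkeys, so rely on your own plot. State also that the coefficients could shift when the lever task is removed.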